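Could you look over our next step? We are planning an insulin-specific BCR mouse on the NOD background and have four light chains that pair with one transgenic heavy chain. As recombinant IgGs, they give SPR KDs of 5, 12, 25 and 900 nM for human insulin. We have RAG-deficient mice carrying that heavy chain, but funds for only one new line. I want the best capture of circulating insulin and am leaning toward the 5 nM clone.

Choose on cells, because soluble IgG affinity can misrank receptors even at equal expression. Transduce each light chain, and a nonbinding control, into IL-7-cultured marrow from those mice. Gate on matched surface immunoglobulin using a Fab. Titrate insulin, including mouse insulin, from 0.1 nM to 10 µM with quick, identical washes, then normalize background-subtracted binding to saturation. Measure labeled insulin's half-life after adding excess unlabeled competitor. Pick the highest occupancy near physiological levels, supported by slow release, whatever SPR says. Evidence for reversals is sparse, so your favorite may still win.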